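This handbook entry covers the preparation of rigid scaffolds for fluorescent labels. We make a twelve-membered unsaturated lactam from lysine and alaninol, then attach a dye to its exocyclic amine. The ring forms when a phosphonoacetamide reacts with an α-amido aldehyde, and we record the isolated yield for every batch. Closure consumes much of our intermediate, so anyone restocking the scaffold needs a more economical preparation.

Most chemists would first fold the chain by alkylating its central amide. A bulky group there can abolish cyclization, probably by shielding the neighboring aldehyde.

1. Reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde and NaBH₃CN. This places dimethoxybenzyl (Dmb) on the ε-nitrogen, where it assists closure from a distance.
2. Phosphonoacetylate that nitrogen afterward, since step 1 requires an amine.
3. Couple alaninol, oxidize and cyclize a small portion at about 5 mM, because the placement rule rests on limited evidence.
4. Free the labeling site with 9:1 TFA/thioanisole (50 °C, four hours), which also removes Dmb.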